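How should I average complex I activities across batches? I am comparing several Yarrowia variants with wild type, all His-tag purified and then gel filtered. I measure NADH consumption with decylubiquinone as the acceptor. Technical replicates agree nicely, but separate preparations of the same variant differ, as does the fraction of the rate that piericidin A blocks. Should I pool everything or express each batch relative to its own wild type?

Before averaging anything, repeat the assays with deamino-NADH. Your pattern suggests uneven carryover of NDH2, the alternative NADH dehydrogenase, which can accompany complex I through both purification steps. Its activity is piericidin-insensitive, so even an inactive variant can appear to be a working, resistant enzyme. It barely uses deamino-NADH.

Run each batch with 200 µM deamino-NADH and 200 µM decylubiquinone, with and without 1 µM piericidin. Divide the magnitude of the A340 minus A380 slope per minute by (4.81 × path in cm × enzyme in mg/mL) to get µmol/min/mg. Keep some NADH wells for diagnosis. Uninhibited activity that appears only there implicates NDH2, as does an extra SDS-PAGE band near 60 kDa.

Scaling to wild type will not help, because each preparation carries its own amount of contaminant. Subtracting the piericidin-insensitive rate is also risky, since a quinone-site variant might really be resistant.

Take inhibited wild type with deamino-NADH as your baseline. Report rates that match it as background, and do not divide them by complex I content.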